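A neuroscientist estimating how activity spreads through a network would naturally assume that every recorded cell should be used. But with slow imaging of a fixed set of neurons, small samples pull the estimate down. Two groups can then seem to have different brains when they merely have different cell counts.

Now take people sorting briefly glimpsed items, once by shape and once by meaning. If the hardest items to see all share a shape, shape judgements can come out ahead, probably because seeing nothing becomes a useful hint. In both examples, the comparison picks up an inequality that it was never meant to test.

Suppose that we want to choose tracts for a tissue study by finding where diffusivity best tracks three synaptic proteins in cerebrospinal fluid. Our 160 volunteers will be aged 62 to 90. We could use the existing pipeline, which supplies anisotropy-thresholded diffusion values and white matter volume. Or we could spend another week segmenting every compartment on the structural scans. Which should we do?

Ask what differs among these people and can get into the numbers uninvited, because our ranking will reward that too. For cell count or visibility, substitute ventricle size. Bigger ventricles may dilute the proteins while their fluid raises the diffusivity of neighbouring voxels. That pushes slopes negative, and we might spend precious tissue on tracts distinguished mainly by bordering fluid.

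So take the extra week, because thresholding and white matter volume leave this possibility open. We can't equalise ventricles as we could cell counts, but we can model them. Regress ventricular volume on intracranial volume, and add the standardised residual to each model, protein by protein and tract by tract. Set the coefficients and confidence intervals beside the originals. Adjustment may also remove real degeneration, so label the associations that fade as unresolved, and give priority to those that hold.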